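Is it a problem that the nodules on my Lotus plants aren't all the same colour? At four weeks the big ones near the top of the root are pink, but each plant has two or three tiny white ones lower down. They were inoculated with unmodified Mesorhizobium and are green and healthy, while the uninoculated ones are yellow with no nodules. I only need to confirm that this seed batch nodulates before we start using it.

No, that's normal, and your seed batch nodulates well. Nodules form first near the top of the root, so the tiny white ones lower down are younger and haven't yet made the leghaemoglobin that turns them pink. Some may stay small because the plant already has enough nitrogen.

Pink nodules on green plants, alongside yellow controls with no nodules, are good evidence that your inoculum is fixing nitrogen. Take a photo, note the batch number and how many plants nodulated, and go ahead and use the seed.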